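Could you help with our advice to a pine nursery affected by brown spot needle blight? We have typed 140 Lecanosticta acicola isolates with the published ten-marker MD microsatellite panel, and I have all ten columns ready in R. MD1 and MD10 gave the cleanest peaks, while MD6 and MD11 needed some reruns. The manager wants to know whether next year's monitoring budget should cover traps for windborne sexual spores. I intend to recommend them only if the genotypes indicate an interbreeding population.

The four markers you name cover just two stretches of DNA. In the reference assembly, MD11 sits within MD1, and MD6 shares 66 nucleotides with MD10. You have at most eight independent loci. Overlapping markers stay together during sex, so testing all ten could falsely suggest clonality and lead you to cancel useful traps. Clone correction would not prevent that.

1. Keep MD1 and MD10, given their cleaner peaks, plus the other six markers.
2. Reassign genotypes using these eight, check for a plateau in the genotype accumulation curve, and then clone-correct.
3. Test the standardized index of association, r̄d, using poppr's `ia` with 999 permutations. Report full and corrected results, relying on the corrected one.
4. Repeat with MD11 and MD6 substituted, expecting agreement.

The overlaps come from one assembly, and the inflation, roughly 0.04 with complete redundancy, is theoretical. A ten-marker run will show whether it changes your answer.

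If association remains, examine lineages separately before advising against traps. If none is detected, sex remains plausible and trapping is reasonable.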